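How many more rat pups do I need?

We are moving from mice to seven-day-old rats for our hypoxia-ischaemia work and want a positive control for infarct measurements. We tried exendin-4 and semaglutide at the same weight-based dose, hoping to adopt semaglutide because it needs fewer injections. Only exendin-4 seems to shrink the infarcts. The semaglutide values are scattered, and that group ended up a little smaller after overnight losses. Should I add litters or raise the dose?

Check blood sugar before doing either. In injured mouse pups, semaglutide can cause sustained, sometimes fatal hypoglycaemia that probably conceals protection. More litters would not remove that bias, and more drug could worsen it. Rats may differ, so sample your own injured pups, including controls, before dosing and 0.5, 2 and 24 hours later. Count the losses by treatment. If sugar drops, compare vehicle, your current dose and a lower one, each with and without oral glucose. Begin at 2 mg/g, a mouse starting point, and confirm that readings recover.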